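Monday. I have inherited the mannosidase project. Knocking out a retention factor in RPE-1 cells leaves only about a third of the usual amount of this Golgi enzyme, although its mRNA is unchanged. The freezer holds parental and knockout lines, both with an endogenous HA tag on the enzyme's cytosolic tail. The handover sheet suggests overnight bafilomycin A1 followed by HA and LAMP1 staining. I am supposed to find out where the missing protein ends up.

I need transport to keep running. Overnight bafilomycin might trap the mannosidase in the Golgi, hiding its normal destination. I'll omit it, purify lysosomes from both lines, and blot for HA, normalizing to LAMP1. I'll keep the gel bottom and expose long, since tail stubs could reveal delivery that staining misses.

Digestion might leave almost nothing, though. Each line therefore needs an untreated culture and another given E64d, leupeptin and pepstatin A for 24 hours. Extra enzyme and stubs in knockout lysosomes, or an excess uncovered by inhibitors, would support delivery. Blank lanes would settle nothing.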